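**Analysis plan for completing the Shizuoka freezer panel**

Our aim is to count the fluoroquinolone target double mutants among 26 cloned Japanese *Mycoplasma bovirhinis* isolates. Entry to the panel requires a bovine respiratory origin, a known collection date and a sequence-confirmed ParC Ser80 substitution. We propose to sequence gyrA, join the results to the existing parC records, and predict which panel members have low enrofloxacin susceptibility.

**Choice of targets.** Typing only gyrA and parC undercounts double mutants in Japanese *M. bovirhinis* when ordinary parC is wild type and the Ser80 change lies solely in the divergent homolog parC′. Every member of this panel already has a Ser80 change in ordinary ParC. A change in either homolog meets that half of the definition, so no parC′ result could alter a classification. The gyrA read decides each case.

**Laboratory work.** We will extract DNA from log-phase cultures, amplify the resistance-determining region of gyrA alongside the usual positive and water controls, purify the products, and sequence them with the amplification primers.

**Scoring.** We will translate each read and inspect Ser83 in *E. coli* numbering, which is GyrA position 141 in the type strain. Isolates retaining serine will be recorded as lacking the double-mutant genotype.

**Reporting.** Isolates with a Ser83 substitution will be reported as double mutants with predicted low enrofloxacin susceptibility, and their count will be given out of 26.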